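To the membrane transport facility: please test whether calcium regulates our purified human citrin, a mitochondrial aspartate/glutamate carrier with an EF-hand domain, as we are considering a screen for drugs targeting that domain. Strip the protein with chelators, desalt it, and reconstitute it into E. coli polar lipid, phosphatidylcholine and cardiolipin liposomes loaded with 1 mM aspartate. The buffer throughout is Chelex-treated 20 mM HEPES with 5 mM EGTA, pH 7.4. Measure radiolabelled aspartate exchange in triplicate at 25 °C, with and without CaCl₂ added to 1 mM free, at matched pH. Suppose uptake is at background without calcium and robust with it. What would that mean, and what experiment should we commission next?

An on/off result would look persuasive, so it helps to ask what else changes when calcium goes in. Reaching 1 mM free calcium against 5 mM EGTA takes about 6 mM CaCl₂. Binding to EGTA releases protons, but the pH is matched, so that explanation is covered. The extra chloride and osmotic pressure are modest and unlikely to switch exchange on. Stripping could damage the protein, although robust exchange would show that a useful fraction survived.

The lipids are harder to dismiss. Cardiolipin and the phosphatidylglycerol in E. coli lipid make the membrane negatively charged, and aspartate is negative too. This buffer contains little salt and no magnesium to screen that charge, so substrate is repelled from the surface. Millimolar calcium binds these lipids and reduces the repulsion, and it can also alter the packing around a carrier. Either effect could restore transport without involving the EF-hands. Calcium can also aggregate liposomes, changing how much label is retained during separation.

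Now compare this with the cell. There, citrin always has abundant potassium and some free magnesium around it, while calcium signals are generally micromolar. Our comparison sets an unusually ion-poor condition against a very large calcium dose. Triplicates would show that the difference is reproducible, but could not identify where calcium acts.

A drug screen depends on exactly that location. The direct test is to disable the calcium-binding site, which in citrin is EF-hand 2, and see whether the response survives. Magnesium supplies a complementary test because it screens membrane charge but generally substitutes poorly in calcium signalling. True regulation should be calcium-selective and lost in the mutant.

The result would show that exchange needs added calcium in this buffer, without establishing EF-hand regulation. I think a membrane or ionic effect is more likely, though unproven. Commission one side-by-side exchange experiment with wild-type and calcium-binding-deficient EF-hand 2 citrin, each with no divalent ion, 1 mM free calcium and 1 mM free magnesium. Hold the screen unless activation is both calcium-specific and dependent on the intact site.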